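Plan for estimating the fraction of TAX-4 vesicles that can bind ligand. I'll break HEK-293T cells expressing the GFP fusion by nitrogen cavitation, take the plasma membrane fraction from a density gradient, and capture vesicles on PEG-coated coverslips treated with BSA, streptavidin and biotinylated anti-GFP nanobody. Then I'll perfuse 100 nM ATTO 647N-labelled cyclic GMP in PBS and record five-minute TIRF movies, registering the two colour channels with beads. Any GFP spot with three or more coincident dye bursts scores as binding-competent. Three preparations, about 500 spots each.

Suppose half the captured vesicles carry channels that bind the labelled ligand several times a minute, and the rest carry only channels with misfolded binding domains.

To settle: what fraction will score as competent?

Let's follow one labelled cGMP molecule as it drifts towards the coverslip. Its nucleotide end is happy in water, but it carries ATTO 647N, a hydrophobic, cationic dye with a strong tendency to associate with lipid bilayers. The PEG and BSA discourage it from settling on glass. Then it meets a vesicle, whose membrane is unprotected. It can dip its dye into that membrane, linger and leave, and we record a burst exactly on a GFP spot, whether or not the channel is folded. The nucleotide's negative charge should weaken this sticking, but we can't expect it to abolish it.

Now let's sit on a vesicle with only misfolded channels. At 100 nM, it meets ligand molecules roughly thousands of times a second, for five minutes, and only three of those visits need to last long enough to be seen. How much sticking changes our answer? With random arrivals, an average of one false burst per movie passes 8% of these vesicles, so we score 54% overall. Three per movie gives us 79%, and five, just one a minute, gives 94%. For this dye at this concentration, one a minute is a very low bar. Bead registration can't help, because the coincidence is real, and bare coverslip would underestimate the background because it has no membrane.

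Meanwhile, the working vesicles collect ten or more real bursts, so we lose almost none of them.

We should therefore expect well above half to score as competent, probably close to all, although the exact figure depends on the sticking rate. To recover the true 50%, we should switch to a more hydrophilic label such as DY-547, measure bursts with excess unlabelled cGMP and on vesicles carrying an unrelated GFP-tagged membrane protein, and set the threshold so that only competable binding counts.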